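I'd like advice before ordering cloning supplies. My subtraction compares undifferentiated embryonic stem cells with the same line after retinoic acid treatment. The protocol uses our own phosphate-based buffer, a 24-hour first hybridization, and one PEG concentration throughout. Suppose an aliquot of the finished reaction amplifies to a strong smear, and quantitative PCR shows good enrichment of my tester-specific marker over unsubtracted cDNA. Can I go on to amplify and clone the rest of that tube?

A suppression subtraction amplifies efficiently only when strands carrying the two different adapters have paired. A strong product with good marker enrichment therefore tells you that the hybrids you need are in that tube, and you can use it.

There is a way for a schedule like yours to fail. With embryonic stem cell cDNA in the setup where PEG is held at 5%, a first hybridization exceeding about 18 hours gives no amplifiable library. The remedy there is to raise PEG to 15% on pooling. But that time limit belongs to those conditions and need not carry over to your buffer. More to the point, the failure is an absence of library, and your aliquot comes from the very reaction you intend to clone. Its amplification settles the matter, so you have no reason to add PEG or repeat the hybridizations.

Amplify the remainder under the conditions you used for the aliquot, purify the product, ligate it into your vector, and screen the colonies as you normally would. Go ahead and order the supplies.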